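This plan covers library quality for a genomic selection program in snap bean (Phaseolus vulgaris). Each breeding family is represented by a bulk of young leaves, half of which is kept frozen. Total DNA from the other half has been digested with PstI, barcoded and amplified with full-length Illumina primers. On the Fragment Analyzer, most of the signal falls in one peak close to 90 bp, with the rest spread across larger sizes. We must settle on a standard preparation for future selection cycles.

The usual first response would be to lower primer and adapter concentrations and add a bead cleanup. That assumes a dimer, which size alone cannot establish. For this species and enzyme, our working diagnosis will be an off-target amplicon from mitochondrial DNA. Long primers appear to bind imperfectly to this multicopy template, making a short product that needs no adapter ligation and outcompetes longer molecules. Later cleanup cannot restore the lost library yield.

**Source.** Six inputs will pass through the current workflow: total DNA, purified mitochondrial, chloroplast and nuclear DNA, lambda DNA and water. A peak restricted to the first two will be assigned to mitochondria. A peak in lambda or water will trigger reagent troubleshooting. Chloroplast DNA will be judged by its own reaction, regardless of its abundance.

**Extraction.** Frozen bulks will be ground and dispersed in 100 mM Tris-HCl (pH 8) containing 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. This dissolves organelle membranes before the nuclei are lysed. Following centrifugation at 200 g for 10 minutes, the supernatant will be discarded and DNA purified from the pellet.

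**Amplification.** Primers must be long enough to bind at 72°C, where partial matches are less stable. An initial 2 minutes at 95°C will precede about 24 two-step cycles (95°C for 20 seconds, 72°C for 20 seconds) and a final 5 minutes at 72°C. Cycles will be reduced if the distribution shifts toward short fragments.

**Acceptance.** Traces taken before size selection must show a diminished 90 bp peak and a preserved broad distribution. Signal around 125 to 130 bp will be recorded separately as likely adapter dimer. Passing libraries will be pooled and gel-selected at approximately 200 to 500 bp.

**Limits.** The product's structure is unknown, and mispriming is inferred from its suppression. Because the individual contributions of the wash and the cycling change are unmeasured, both will be adopted. Any change of primers will require fresh controls.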